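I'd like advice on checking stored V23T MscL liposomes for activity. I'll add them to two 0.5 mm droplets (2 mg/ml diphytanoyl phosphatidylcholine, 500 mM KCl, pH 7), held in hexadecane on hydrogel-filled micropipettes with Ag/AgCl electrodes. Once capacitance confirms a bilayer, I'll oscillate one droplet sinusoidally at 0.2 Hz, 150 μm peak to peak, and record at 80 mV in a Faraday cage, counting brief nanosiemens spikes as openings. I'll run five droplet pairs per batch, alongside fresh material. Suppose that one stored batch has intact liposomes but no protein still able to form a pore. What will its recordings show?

Let's take away the working channels and ask what can still carry current. Intact liposomes still supply lipid to the droplet surfaces, so we should get a bilayer with normal capacitance. Diphytanoyl phosphatidylcholine normally seals at many gigaohms, leaving very little steady current at 80 mV.

Oscillation changes the bilayer's area, giving a current equal to voltage times the rate of change of capacitance. Could we mistake that for an opening? If we allow, roughly, a capacitance swing of 100 to a few hundred picofarads at 0.2 Hz, we get currents from a few to a few tens of picoamps, spread smoothly over a five-second cycle. A 1 nS opening gives an abrupt 80 pA, and a fully open MscL gives a few hundred. To imitate that, the capacitance would have to jump within milliseconds, which slow sinusoidal movement shouldn't cause. Actuator pickup would usually repeat rigidly each cycle and persist at zero voltage.

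Could stretching make lipid pores instead? Compression does raise tension, which is how we open V23T. But this lipid makes very stable bilayers, 80 mV is well below the voltages that usually porate them, and the monolayers can feed in lipid as the contact grows. Leaks would have to recur and reseal across several pairs to make a dead batch look active. An occasional failing bilayer is much likelier, and it would show ragged current or coalescence. A protein-free pair under the same drive would conveniently establish this background.

So we expect the inactive batch to show a small, smooth 0.2 Hz capacitive wave on a tight baseline, with essentially no nanosiemens spikes. Fresh material should add discrete openings near peak compression, although not necessarily in every cycle or pair. If the fresh pairs gate and all five stored pairs stay quiet over comparable recordings, we can reasonably score that batch as inactive.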